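Established stocks carry defects unrelated to their intended use, and these are easily mistaken for results.

The liver cancer line HepG2 has almost no RNA for NSD1, a chromatin enzyme found in most cells. Silencing it there probably achieves little, and the investigator may decide that other enzymes compensate, when there was hardly anything to remove.

Likewise, a colony of rd6 mice, kept for its slow retinal degeneration, can conceal a second mutation, rd10. Pups inheriting two copies lose their photoreceptors rapidly, and rd6 takes the blame. In neither case does the label describe the whole stock.

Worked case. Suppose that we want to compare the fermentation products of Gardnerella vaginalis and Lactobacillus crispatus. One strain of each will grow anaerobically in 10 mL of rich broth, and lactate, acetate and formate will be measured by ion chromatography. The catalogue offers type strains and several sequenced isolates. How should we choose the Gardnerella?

The catalogue name guarantees no more than "HepG2" or "rd6" does. An enzyme missing from our strain would be reported as missing from the species, distorting the comparison.

The customary choice has just such a gap. The type strain, ATCC 14018, yields no detectable formate, probably because a premature stop codon interrupts its pyruvate formate-lyase gene. UPII 315-A and other Gardnerella do secrete it.

Therefore list the enzymes behind each acid, establish what is typical across the species' genomes, and inspect each candidate for stops, frameshifts and truncations. Starting with UPII 315-A, confirm secretion in triplicate after about 48 hours, subtracting uninoculated broth. Give weight to type status only among strains whose pathways work.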